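Dear student,

Can a piece of fat in a dish be affected by a missed meal? Angiotensin II lowers the RNA for a fat-processing enzyme in cultured rat visceral fat, but tissue from fasted donors appears unresponsive, probably because a relay protein is scarce. The culture conditions are identical. Living material simply arrives in whatever state its recent life produced, and that state can hide a real effect.

Now to your project.

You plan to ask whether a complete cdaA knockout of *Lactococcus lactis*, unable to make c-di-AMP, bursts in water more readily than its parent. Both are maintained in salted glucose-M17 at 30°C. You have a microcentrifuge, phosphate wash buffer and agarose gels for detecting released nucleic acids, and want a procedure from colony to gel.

Your water tube corresponds to the dish, and your last culture to the donor's last day. If you extend the maintenance broth through to harvest, you may protect the knockout enough to call it normal.

The rats can't tell us which broth to choose, and here the generous treatment is the risky one. With partially defective cdaA mutants, glucose-M17, heart infusion or added NaCl can conceal lysis that appears after growth in unsalted glucose-yeast extract broth (GY). A complete knockout may behave differently, or fail to grow in GY.

Keep your present broth for stocks and starters. Inoculate both strains 1:100 into GY containing 0, 0.05, 0.1, 0.15 and 0.2 M NaCl, with the maintenance broth alongside. At OD600 about 0.5, wash, suspend in water, spin within a minute, and run the supernatants. Compare strains at the lowest salt that permits knockout growth, ideally none. Treat higher concentrations as rescue controls, which should give fainter bands if the pattern holds.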